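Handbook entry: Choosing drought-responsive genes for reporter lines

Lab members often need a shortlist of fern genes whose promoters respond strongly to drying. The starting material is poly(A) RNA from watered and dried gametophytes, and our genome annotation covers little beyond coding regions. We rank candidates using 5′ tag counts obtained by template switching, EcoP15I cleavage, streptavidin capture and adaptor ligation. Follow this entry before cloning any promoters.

1. Order **both the oligo-dT primer and the switching oligo with 5′ biotin-TEG** and EcoP15I sites. Modifying only the switching oligo allows primer-containing byproducts to consume reads needed for ranking.
2. Give the switching oligo a unique handle, so captured poly(A) ends should not amplify exponentially.
3. Reverse-transcribe at least 100 ng of RNA with about 1.2 µM of each oligo. Hydrolyze the RNA, then make double strands with about three PCR cycles, retaining biotin-TEG on both primers.
4. Digest, capture and ligate an adaptor with a degenerate two-base 5′ overhang to fit the variable ends.
5. Amplify from adaptor and handle for about twelve cycles. Gel-purify the product comprising both adaptors plus roughly 25 bases. Sequence from the ligated adaptor to avoid identical read starts.
6. Count primer-containing raw reads in both orientations, because the modification's benefit is thinly documented and unquantified.
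7. Extend genes over their tag peaks, avoiding same-strand neighbors, to recover tags in unannotated untranslated regions.
8. Rank by fold change in tags per million mapped tags, since ratios are more dependable than abundances. Confirm candidates by qRT-PCR.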